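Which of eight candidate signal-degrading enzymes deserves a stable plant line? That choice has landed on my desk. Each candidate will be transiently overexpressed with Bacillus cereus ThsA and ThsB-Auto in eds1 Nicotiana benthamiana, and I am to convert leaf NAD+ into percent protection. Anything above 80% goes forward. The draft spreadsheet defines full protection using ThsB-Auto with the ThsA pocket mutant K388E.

Everything hangs on that full-protection value, and K388E is the wrong source for it. In these leaves it depletes more NAD+ than unstimulated wild type, even without ThsB. It would set my ceiling too low, inflate the protection scores and let weak candidates through to months of transformation work. Swapping in R371A is no help, since that mutant is also overactive and kills tissue.

Complete signal removal should leave wild-type ThsA with its mild basal consumption. My ceiling is therefore wild type plus catalytically inactive ThsB-Auto E85Q. My floor is wild type plus functional ThsB-Auto, without a candidate.

Protection = 100 × (candidate NAD+ − floor) / (ceiling − floor).

I'll include ThsA N112A with ThsB-Auto as the NADase-negative control, match Agrobacterium totals with empty vector, and sample at 40 hours in three independent runs. Any pocket mutant proposed as a reference later must first be compared with unstimulated wild type in our leaves.

Today I'll replace the K388E column with wild type plus E85Q and apply the 80% cutoff on that scale.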